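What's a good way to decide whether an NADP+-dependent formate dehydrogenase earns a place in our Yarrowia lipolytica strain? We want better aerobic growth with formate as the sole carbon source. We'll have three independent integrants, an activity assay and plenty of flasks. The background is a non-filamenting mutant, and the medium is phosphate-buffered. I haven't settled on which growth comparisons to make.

Hyphae often distort Yarrowia density readings, but your background avoids that. Think instead about adding a remedy that may intensify a stress the cells already face. Its value can remain invisible until that stress is lifted.

Formate supplies the existing stress, by inhibiting respiration and generating reactive oxygen. An enzyme making extra NADPH can add enough oxidative damage to cancel its own benefit, so a straight comparison could make you throw away a good construct. Experience differs among labs, so measure reactive oxygen in your own strains.

Run parent and integrants with 10 mg/L butylated hydroxytoluene and with solvent alone, passaging repeatedly to exhaust reserves. Equal improvement from this antioxidant says nothing for the enzyme. If the integrants gain more and overtake the treated parent, keep the construct and try overexpressing cytosolic superoxide dismutase or glutathione reductase beside it, choosing by the combined strain's growth and reactive oxygen.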